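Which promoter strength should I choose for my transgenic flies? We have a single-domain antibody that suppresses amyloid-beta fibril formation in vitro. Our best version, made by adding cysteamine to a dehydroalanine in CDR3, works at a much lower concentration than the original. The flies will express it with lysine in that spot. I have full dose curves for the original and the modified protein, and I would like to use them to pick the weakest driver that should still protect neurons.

Most people would read the effective concentration off the adduct's curve and choose a driver to reach it. That could leave your flies badly underdosed, because you have no curve for the protein they will make.

Your reaction produces a D/L mixture at the modified position, and flies will put only L-lysine there. The benefit could come from the D epimer or from a loop change during the chemistry. Evidence is sparse and the cause unsettled, but assume that the extra potency disappears. The mutant could even be worse than your original.

Before injecting embryos, purify the lysine mutant from bacteria. On one plate, titrate the original, the adduct, the mutant and a portion of mutant put through both reactions. That last sample reveals whether treatment alone helps, which flies could not reproduce either. Include unseeded wells to assess nucleation and wells with about 30% seeds to isolate elongation.

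Choose the driver from the untreated mutant's own curve. If the gain is missing, studying it in animals will require delivering chemically prepared protein.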